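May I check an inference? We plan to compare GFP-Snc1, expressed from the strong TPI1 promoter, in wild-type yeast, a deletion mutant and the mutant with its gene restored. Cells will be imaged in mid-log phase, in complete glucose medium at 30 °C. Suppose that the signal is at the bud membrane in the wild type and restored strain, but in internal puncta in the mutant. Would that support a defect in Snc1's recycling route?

A stray second mutation is the obvious objection, and rescue by the restored gene would answer it.

You are relying on one of two paralogs, which can mislead when conditions make one fade while the other goes on marking compartments. That happens to weakly expressed GFP-Snc1 during acetate starvation: it becomes diffuse, for unknown reasons, while GFP-Snc2 stays bright on the trans-Golgi network. Such experiments call for Snc2 and an integral membrane marker such as Drs2.

Your cells, however, will be growing in glucose with plenty of reporter. Those are the conditions in which Snc1 is an established recycling probe. So yes, the result would support a defect somewhere on its route to the surface, without identifying the step. Go ahead with GFP-Snc1, and score the proportion of budded cells with polarised surface signal in all three strains.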